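Adding unlabelled GTP to bacterial extracts can expose a protein that binds the related messenger pppGpp but previously fell short of the hit threshold. GTP probably quiets competing background. The protein's absence from the first list was no evidence against binding.

A protein's phosphorylation sites can likewise go unlisted because they only partly match an antibody's advertised motif. The antibody detects them anyway, so the band can survive removal of the only full match.

In both, failing a strict criterion is mistaken for not being there.

**Exercise**

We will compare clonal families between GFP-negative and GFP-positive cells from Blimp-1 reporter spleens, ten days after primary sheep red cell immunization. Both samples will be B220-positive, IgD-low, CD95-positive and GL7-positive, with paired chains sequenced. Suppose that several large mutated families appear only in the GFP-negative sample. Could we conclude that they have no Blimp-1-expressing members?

**Solution**

This argues from absence after filtering. Whenever a filter tests a property that some true cases lack, it can create that absence. GL7 acts as the hit threshold or full motif, and mutated Blimp-1-bright cells are the unlisted positives, apparently having lost GL7 while differentiating. A family represented among those cells could wrongly be called unproductive, so the conclusion does not follow.

Repeat the sort, plotting GL7 against GFP within B220-positive, IgD-low, CD95-positive cells. Retain both GL7-positive reporter fractions and add GL7-low or negative bright cells. Unlike partial motif matches, the remaining candidates should not all be admitted: discard GL7-negative dim cells, which are mostly germline. Then search all three retained fractions for each family before reporting it as undetected.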